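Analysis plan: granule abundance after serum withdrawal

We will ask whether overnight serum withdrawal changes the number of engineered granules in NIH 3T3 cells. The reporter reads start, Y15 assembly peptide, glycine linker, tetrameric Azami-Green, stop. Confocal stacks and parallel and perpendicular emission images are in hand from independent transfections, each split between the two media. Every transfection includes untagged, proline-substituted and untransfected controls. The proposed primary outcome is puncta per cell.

Puncta counts reflect assembly only when the tag can assemble and its clusters grow large enough to see. Y15 may perform poorly at the extreme C-terminus, which calls for N-terminal placement or a trailing HA epitope. Visible granules also seem to require an oligomeric cargo, so monomeric fusions can show reduced anisotropy without spots. Our reporter carries Y15 at the N-terminus of a tetramer. Neither concern applies, and we will count puncta as proposed.

1. We will segment cells and detect puncta with fixed size and intensity thresholds, blind to medium.
2. We will compare cells within the same range of total fluorescence.
3. We will average counts per medium within each transfection and report the mean paired difference with its confidence interval.
4. Because these design rules rest on little evidence, we will retain the routine assembly check. Using background-subtracted parallel and perpendicular intensities and the detector correction G, we will calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). An assembled reporter should fall below both the untagged and proline controls.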